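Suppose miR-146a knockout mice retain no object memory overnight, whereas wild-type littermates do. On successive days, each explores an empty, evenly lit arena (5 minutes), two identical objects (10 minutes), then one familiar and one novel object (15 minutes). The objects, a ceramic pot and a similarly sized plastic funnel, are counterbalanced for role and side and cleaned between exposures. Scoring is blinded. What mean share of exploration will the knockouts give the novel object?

For novelty to affect your final score, some trace of the sample session has to survive overnight, either in the mouse or on the objects. You have stipulated that the knockouts retain no object memory. Scent marks could still identify the familiar object, but cleaning should leave too little to guide exploration.

At test, a mouse may well prefer the pot to the funnel, or one side to the other. Suppose the pot draws 65% of exploration. Mice for which it is novel score 65%, those for which the funnel is novel score 35%, and your counterbalanced mean is 50%. Side preference cancels in the same way, so these biases widen the spread without moving the mean.

The 15-minute test could dilute a novelty preference as the new object becomes familiar. That may shrink the wild-type effect, but the knockouts start with two effectively new objects and have no preference to dilute.

You should expect the knockouts to give the novel object about 50% of their object exploration time on average, equivalent to a discrimination index of zero.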